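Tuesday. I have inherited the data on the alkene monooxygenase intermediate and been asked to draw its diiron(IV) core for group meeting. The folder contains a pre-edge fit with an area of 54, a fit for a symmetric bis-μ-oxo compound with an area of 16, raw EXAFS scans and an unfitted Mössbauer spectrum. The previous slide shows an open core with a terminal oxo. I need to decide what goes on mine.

I can't choose from 54 versus 16. A closed core with its short bridge bonds concentrated on one iron also mixes 4p into 3d, and could be about four times as intense as a symmetric one. Support for that number is sparse and computational, so I'll model our own site.

First I'll fit the Fe–Fe distance. Around 2.9 Å points to closed, and 3.2 Å or beyond to open. Next I'll fit the Mössbauer. One narrow doublet would undermine the distorted closed option, while two would leave both alive. Until those results agree, my slide says, "At least one iron is strongly distorted."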